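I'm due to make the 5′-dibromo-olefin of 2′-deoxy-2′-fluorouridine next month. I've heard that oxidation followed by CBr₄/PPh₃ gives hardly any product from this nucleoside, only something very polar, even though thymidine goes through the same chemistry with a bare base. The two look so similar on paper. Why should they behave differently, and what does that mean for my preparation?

My usual approach would be to copy the thymidine conditions and push harder if the yield lagged, but the polar compound doesn't convert with heat or time. Pushing would just consume my stock.

The unprotected uracil probably joins in a side reaction, and I can see two possibilities. The 2′-substituent may favor a C3′-endo sugar that brings the aldehyde close to the base. Alternatively, the free imide may react with CBr₄/PPh₃, with thymidine escaping through its 5-methyl group or different conditions. Benzoylating N3 should help in either case, so I needn't choose between them.

What I can rely on is the complete benzoyl route, which gives about 50–55% over oxidation and olefination. It starts by benzoylating the 5′-dimethoxytrityl, 3′-TBDPS nucleoside, and continues through detritylation, shielded IBX oxidation, drying, and addition to cold, premixed CBr₄/PPh₃.

To learn whether the benzoyl itself makes the difference, I can run 0.1 mmol each of the protected and unprotected alcohols with identical reagents, checking crude NMR after each step. My main batch will follow the benzoyl route unchanged.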